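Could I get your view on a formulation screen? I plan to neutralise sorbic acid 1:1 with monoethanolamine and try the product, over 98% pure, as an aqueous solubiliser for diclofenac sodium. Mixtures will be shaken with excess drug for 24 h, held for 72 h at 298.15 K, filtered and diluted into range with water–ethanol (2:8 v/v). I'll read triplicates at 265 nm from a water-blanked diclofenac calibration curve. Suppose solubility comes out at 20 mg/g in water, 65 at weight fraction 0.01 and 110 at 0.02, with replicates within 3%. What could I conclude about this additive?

A reading at 265 nm counts everything that absorbs there, and a water blank removes none of the additive's contribution. Sorbate is a conjugated dienoate with a strong band near 255 nm, and it passes through the filter and is diluted along with the drug.

A weight fraction of 0.01 is 10 mg/g of a 173 Da salt, or about 0.058 mmol/g. At 265 nm, sorbate absorbs roughly twice as strongly per mole as diclofenac sodium (318 Da), so it would mimic around 40 mg/g of drug. Your increments are 45 mg/g for each 0.01, which is about that size and perfectly linear. Tight replicates wouldn't reveal this, since each carries the same bias.

You therefore couldn't conclude that it solubilises the drug at all, as sorbate could explain the entire rise. Run drug-free additive solutions through the same dilutions, then remeasure diclofenac by HPLC, or near 300 nm with fresh standards and matched blanks once you've confirmed that sorbate contributes little there.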